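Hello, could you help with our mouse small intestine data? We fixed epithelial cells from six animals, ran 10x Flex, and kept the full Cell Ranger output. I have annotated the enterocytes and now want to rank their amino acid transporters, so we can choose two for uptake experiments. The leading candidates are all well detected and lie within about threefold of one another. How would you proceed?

I would check the probes before ranking anything. Within a gene they can vary more than a hundredfold, and having one working probe instead of three could explain your whole spread.

Using the raw probe matrix, pool real cells from all six mice and take each probe's mean, with zeros. Try excluding those under a fifth of their gene's top mean. Average the remaining probes in each cell, normalize, and rank again. This is not proven more accurate, so prefer transporters that also lead with the original sums.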